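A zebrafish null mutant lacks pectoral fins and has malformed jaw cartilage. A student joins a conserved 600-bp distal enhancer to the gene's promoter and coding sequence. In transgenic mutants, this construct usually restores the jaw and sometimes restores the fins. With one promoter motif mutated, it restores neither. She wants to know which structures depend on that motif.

**1. Can she conclude that both structures need the motif?**

She cannot yet. Patchy fin rescue suggests that the trimmed enhancer is barely sufficient. In such a construct, losing even a modest input can abolish fins, although a longer enhancer might support them without the motif.

**2. What should she build and measure next?**

She should clone several kilobases around the same core, keeping both native flanks. She should compare the intact short and long constructs, scoring the fraction of transgenic mutants rescued for jaws and fins separately. She should then repeat the mutation in the construct closest to wild type for both. If fins now form while jaws stay defective, the short fragment exaggerated the motif's role.

**3. What if both structures still fail?**

A shared requirement becomes more credible, but she must edit the native motif before claiming absolute necessity, because transgenes can overstate dependence. The length effect is known from NIN in Lotus roots, so only her own comparison can show whether it applies to this fish gene.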